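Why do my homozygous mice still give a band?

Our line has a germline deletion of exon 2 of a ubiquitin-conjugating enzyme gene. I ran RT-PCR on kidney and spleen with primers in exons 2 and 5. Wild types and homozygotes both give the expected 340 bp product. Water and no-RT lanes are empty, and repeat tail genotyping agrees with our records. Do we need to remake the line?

Find out what the band is before remaking anything. A real null can give this result if a retrocopy, a spliced version of the message inserted elsewhere in the genome, is transcribed. Such a copy can carry exons 2 and 5 at the normal spacing. Your no-RT lane would stay empty because the template is RNA. Mouse Rap1a knockouts have this very problem.

Start by running BLAST with the spliced mRNA against the reference and other strain assemblies, looking for hits without introns. Align these with your gene and pick an enzyme that cuts only your gene's amplicon. Digest the products from both genotypes, with pure parental product as a control for complete cutting. Fragments in wild types and none in homozygotes mean that the intact message is gone, even if the 340 bp band stays.

Then clone the homozygote band and sequence several colonies. Variants matching another locus identify the source, whereas your gene's own sequence points to contamination, misgenotyping or incomplete deletion. Check exon skipping separately with primers flanking exon 2.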